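A label that can leave its source gives an inflated picture of where that source has been.

Antibody secretion can be measured by seating single cells in tiny open particles that capture their output. While the particles are loaded together, antibody drifts through the shared liquid and sticks to other cells' particles. Cells that secreted none of it then score as producers.

Similarly, natural killer cells cultured with activated T cells acquire the T cell marker CD3 through contact, and are discarded by a rule meant to remove T cells. In both cases, possession of a molecule is mistaken for its manufacture.

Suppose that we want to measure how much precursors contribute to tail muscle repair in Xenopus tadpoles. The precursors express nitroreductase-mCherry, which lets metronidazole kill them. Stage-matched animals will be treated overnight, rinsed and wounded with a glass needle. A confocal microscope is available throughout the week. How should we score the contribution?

Dying precursors are the potential donors, and torn fibres the recipients. Any transfer would exaggerate repair by survivors. Unlike the killer cells, which should be restored to their count, these recipients would need removing.

In larval zebrafish, ablation followed by wounding can briefly redden existing fibres, probably through uptake of released mCherry, so redness need not reflect fusion at any time. In tadpoles this is a suspicion to test. Prepare treated and vehicle animals, with wounded and unwounded muscle in each. Image the same regions before injury, hours afterwards and then daily. Uptake should appear as early, fading label confined to wounds in treated animals. Exclude those fibres and any already red, and count lasting new label within the repair window shown by vehicle tadpoles.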